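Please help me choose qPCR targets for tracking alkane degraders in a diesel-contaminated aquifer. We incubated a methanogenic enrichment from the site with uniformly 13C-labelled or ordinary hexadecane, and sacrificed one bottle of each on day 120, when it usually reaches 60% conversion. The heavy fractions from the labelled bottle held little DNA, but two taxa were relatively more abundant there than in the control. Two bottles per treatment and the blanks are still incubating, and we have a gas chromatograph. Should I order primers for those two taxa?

Hold the order until you know how far the labelled cultures have progressed. Fully labelled hexadecane can set methanogenic growth back by many weeks, although the normal isotope effect is slight. Your scant heavy DNA fits that possibility. The two taxa could merely be typical of an earlier community, leaving your field assay tracking bystanders.

Measure methane in all remaining bottles now. Deduct the blank, then divide by 12.25 moles for each mole of hexadecane added. Harvest the controls promptly if they are at or beyond 60%, and record their conversion. Follow the labelled bottles weekly and harvest when they reach that same value. They might reach 60% around days 155 to 190, but be prepared to wait until about day 240. This delay has been described only rarely and has no fixed size, so trust the readings over those dates.

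Then repeat the gradients, and design primers for taxa enriched in heavy fractions against the equally converted controls. If the bottles had plateaued, keep the targets provisional, because cross-feeders may also be labelled.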